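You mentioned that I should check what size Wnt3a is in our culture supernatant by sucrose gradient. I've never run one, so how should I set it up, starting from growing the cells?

I'd run fresh conditioned medium on a 5 to 20% sucrose gradient without detergent, alongside size standards, and blot the fractions. Assuming you use L Wnt3a cells, split them 1:10 into 10 cm dishes with 10 mL of DMEM and 10% FBS, and collect after four days. Grow parental L cells as a negative control. For another line, keep your usual conditions, since serum affects which complexes form. Check whether your FBS was heat-inactivated, because heating at 56°C appears to damage afamin, Wnt3a's serum carrier, leaving mostly larger assemblies. If so, grow a parallel dish with unheated serum, ideally from the same lot, to see how much it matters. Spin at 300 g for five minutes, then 2,000 g for ten, and keep the supernatant cold. Confirm that you can see Wnt3a by western first, because the gradient dilutes it roughly tenfold.

For an SW 55 rotor or similar, prepare 5, 8.75, 12.5, 16.25 and 20% sucrose in PBS. Layer about 0.95 mL of each, heaviest first, and leave overnight at 4°C to smooth out. Practice once with dye in alternate layers. Gently load 150 to 200 µL of medium, and load a matching tube with ovalbumin (3.5 S), BSA (4.3 S), aldolase (7.3 S) and catalase (11.3 S).

Start with 40,000 rpm for about 14 hours at 4°C, using slow acceleration and no brake. Have an experienced user check your balancing and bucket seating, and make sure the tubes are filled to the specified level.

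Collect 250 µL fractions from the top, then rinse the bottom with sample buffer to recover any pellet. Blot these beside the input, and locate the standards by Coomassie. Serum albumin on the Ponceau gives you a handy internal marker. If the signal is weak, capture Wnt3a from each fraction on Blue Sepharose.

Free Wnt3a would sediment near 3 S, but expect very little of it. Look for the afamin complex between albumin and aldolase. Faster material suggests oligomers or vesicles, while lipoprotein-bound Wnt can stay near the top. Large assemblies can hold about half the Wnt3a even with unheated serum and appear to remain active, so don't dismiss them as dead aggregate. Shape and lipid both affect migration, so report an apparent S value, and add gel filtration if you need a mass estimate.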